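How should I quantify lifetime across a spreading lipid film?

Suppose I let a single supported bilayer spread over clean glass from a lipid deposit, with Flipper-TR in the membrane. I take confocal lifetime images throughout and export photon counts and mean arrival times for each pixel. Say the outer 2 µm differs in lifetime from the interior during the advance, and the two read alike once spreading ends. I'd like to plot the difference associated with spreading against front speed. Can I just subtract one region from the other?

Most people would average an edge band, average an interior region and subtract, and that is the right analysis for your film.

The subtraction gets into trouble in basal confocal images of cells on coated glass. There, the outer 1–2 µm has a high lifetime even when the edge is withdrawing or actin has been arrested, so an edge excess cannot simply be credited to protrusion. Your two regions agree once the film stops. There is no standing edge offset to inflate the result, and the difference you see during the advance goes with spreading.

Here is the procedure.

1. Outline the bilayer in each frame using the photon-count image, leaving out bare glass and the lipid deposit.
2. Take the outer 2 µm along the advancing front as your edge band, keeping all of its bilayer pixels.
3. Choose an interior region by a rule that you apply to every frame, such as a band at a fixed distance behind the front.
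4. Calculate each region's lifetime as Σ(nτ)/Σn, where n is a pixel's photon count and τ is its mean arrival time. This gives each photon equal weight, so dim, noisy pixels do not count as much as bright ones.
5. Calculate Δτ = τ(edge) − τ(interior), keeping the sign.
6. Find the front speed by dividing the boundary's advance between successive frames by the time between them. Pair that speed with the average Δτ of those two frames.
7. Repeat for each film, and keep track of which points belong together, since frames from one film are not independent replicates.

Then plot Δτ in nanoseconds against front speed, and report it as the edge-to-interior lifetime difference associated with spreading.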